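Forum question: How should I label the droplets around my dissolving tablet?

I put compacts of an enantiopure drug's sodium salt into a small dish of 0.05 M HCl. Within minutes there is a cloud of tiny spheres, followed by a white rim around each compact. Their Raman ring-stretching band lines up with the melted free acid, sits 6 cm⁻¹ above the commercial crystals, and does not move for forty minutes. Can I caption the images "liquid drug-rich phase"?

Best answer: A Raman band can have the same position in a melt and in a crystal form absent from your reference set. Your spheres could have turned into such a form within those forty minutes without moving the band or ceasing to be round. So far, you can say only that the position differs from the commercial crystal and leaves both amorphous drug and another polymorph possible.

Run the experiment again, taking material from the compact surface, cloud and rim separately every few minutes. Measure it wet, without delay. Follow the pH too, because the salt can neutralize a small volume of acid and redissolve the product.

Next, lay the entire spectra over those of the salt, free acid crystals and melt, including 2850–3100 cm⁻¹. Build the crystal reference from about five orientations, which alter peak heights but not positions. A liquid should reproduce the melt's broad bands everywhere, so take new shoulders or displaced peaks seriously.

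The decisive step is to look for a lattice at each place and time, even if the spectra agree. Second harmonic generation (SHG) suits your drug because enantiopure crystals are noncentrosymmetric, while amorphous material produces no bulk signal. True SHG is a narrow line at half the excitation wavelength, unlike fluorescence. Leftover salt may also light up, so register the images against Raman maps, ideally using stimulated Raman to keep pace with the changes.

Recheck dark regions at several polarizations, since orientation can hide crystals. Polarized microscopy or diffraction is the substitute if you lack SHG or later study centrosymmetric crystals, as many racemates are.

Finally, confirm any suspected polymorph by powder diffraction, bearing in mind that drying may transform it, and repeat with fresh compacts because outcomes can vary. This misassignment is known to be possible, but its frequency is unknown. If the whole spectrum matches the melt and you detect no order, you can caption that region and time as amorphous.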